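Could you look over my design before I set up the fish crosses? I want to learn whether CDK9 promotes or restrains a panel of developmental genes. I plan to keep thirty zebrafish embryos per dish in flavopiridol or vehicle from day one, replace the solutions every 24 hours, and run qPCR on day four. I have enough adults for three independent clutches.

Add a collection about four hours after dosing, and measure both your panel and polymerase II phospho-Ser2 then and on day four. Compare each with vehicle siblings, and assign direction from the early RNA if phosphorylation has clearly dropped. Solution changes cannot guarantee lasting inhibition: phosphorylation may be back by your endpoint, with Cdk9 elevated and a once-lowered gene like gata4 raised. Treat any late reversal as possible rebound even if the blot stays faint, because other CDK inhibitors can leave phosphorylation suppressed in cancer cells while a transcript recovers overnight.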